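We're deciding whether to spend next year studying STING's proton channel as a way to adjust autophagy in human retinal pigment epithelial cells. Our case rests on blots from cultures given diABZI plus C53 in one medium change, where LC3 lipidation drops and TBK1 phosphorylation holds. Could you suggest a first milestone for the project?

Make it a retest with C53 added later. Your medium change may have left STING stuck in puncta upstream of the Golgi. These still activate TBK1, so you could spend a year chasing a transport defect. Experience varies between groups, so stain those cultures for STING and GM130. Next, time maximal Golgi accumulation with diABZI alone, apply C53 at that moment, ahead of LC3 puncta, and blot two hours after stimulation. Proceed if lipidation remains suppressed while confocal microscopy shows STING moving into and beyond the Golgi.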